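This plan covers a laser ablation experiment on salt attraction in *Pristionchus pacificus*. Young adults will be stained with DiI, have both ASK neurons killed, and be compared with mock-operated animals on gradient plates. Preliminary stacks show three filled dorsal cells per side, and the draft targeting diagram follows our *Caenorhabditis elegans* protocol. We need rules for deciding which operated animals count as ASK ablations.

An animal will qualify only if the middle dorsal cell was destroyed on both sides and its neighbors were spared. The *C. elegans* diagram (ASK, ADL, ASI) would direct the laser at the anterior cell. Dye uptake differs between homologs, however, and the similar-looking *P. pacificus* trio is probably ADF, ASK, ADL, with ASI unstained.

A scorer blind to behavior will review the preoperative stacks as follows.

1. Establish ADL from an axon that avoids the amphid commissure, reaches the nerve ring laterally and forks dorsally and ventrally.
2. Assign ASK to the filled cell immediately ahead of it.
3. Inspect the endings last. ASK should carry one cilium, whereas two on a bulbous base point to the anterior cell, putative ADF.

Animals with uncertain identities will be excluded. Beforehand, we will validate the diagram in separate adults, where DiO should mark the trio's posterior member, *Ppa-odr-3* the middle and *Ppa-odr-7* the anterior. These homologies are provisional and anatomical, so we will not assume that ASK serves the same behavior in both species.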